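# An H3.3 peak at a chromatin boundary need not mean faster nucleosome turnover

Two readouts of nucleosome replacement point in opposite directions at some edges of repressed chromatin. In Drosophila S2 cells, the histone variant H3.3, measured in low-salt chromatin extracts, peaks just on the active side of the boundaries of domains carrying the repressive mark H3K27me3. At the same position, metabolic labeling of newly made histones (CATCH-IT) falls below the level in neighboring chromatin. This happens at boundaries bound by the insulator protein dCTCF and at several other boundary classes, including one with no clear insulator association.

H3.3 appears to track labeling well across the genome, so it is tempting to read any H3.3 peak as faster exchange. At these boundaries, that shortcut gives the opposite answer from labeling. Abundance is not a rate, because it depends on both deposition and removal.

One possible reason for the mismatch is that boundary nucleosomes are replaced slowly but favor H3.3. Alternatively, the assays may respond differently to nucleosome-poor chromatin. These positions are depleted of nucleosomes, which could lower the labeling signal while low-salt extraction favors the H3.3 particles that remain. Slower turnover per nucleosome therefore isn't established either.

The mismatch appears in profiles averaged over sites in S2 cells. Whether it extends to individual sites, other cell types, other species or other H3.3 assays isn't established. It is absent at dCTCF sites more than 1 kb from a boundary and in the boundary classes marked mainly by the kinase JIL1. At GAGA factor (GAF) sites, both at and away from boundaries, the two signals rise together, so H3.3 is a reasonable guide to the direction of labeling there.

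When turnover matters to your conclusion, metabolic labeling from the same cell type is a workable readout, with nucleosome density shown beside it. Group boundaries by the proteins bound nearby, since pooling can hide opposite behaviors. A distance of 1 kb is workable.

To check the proxy, compare average H3.3 with average labeling across your class of sites and their flanks. If H3.3 rises and labeling does not, do not infer turnover from H3.3 there.

By default, report an H3.3 peak at a domain boundary as H3.3 enrichment, and do not infer faster turnover from it alone. At dCTCF-bound boundaries in S2 cells, expect the average labeling signal to dip where low-salt H3.3 peaks.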